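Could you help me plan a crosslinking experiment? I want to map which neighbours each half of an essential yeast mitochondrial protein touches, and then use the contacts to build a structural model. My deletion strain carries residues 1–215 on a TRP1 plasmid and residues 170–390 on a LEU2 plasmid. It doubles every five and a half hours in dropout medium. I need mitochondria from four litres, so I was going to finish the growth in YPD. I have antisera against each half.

Please keep all four litres under double selection. Your constructs share 46 codons, through which the complete gene could re-form. Cells with that gene survive on one plasmid and can gain ground during one night in YPD. Their intact protein would contribute crosslinks that you would wrongly assign to the halves in your model.

1. Omit both tryptophan and leucine from every plate, starter, preculture and production flask. Use 0.67% yeast nitrogen base with 2% glucose and the remaining supplements, at 30°C.
2. Allow 5.5 × log2(target OD/starting OD) hours per stage. Growing from 0.1 to 0.8 takes 16.5 hours, provided your growth curve is still logarithmic there. Add volume if you need more material.
3. Grow a full-length control with both markers in that same medium.
4. Before adding crosslinker, probe each mitochondrial preparation with both antisera beside the control. Afterwards, linked halves could be mistaken for intact protein. Discard anything showing a full-length band.

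Little is known about how often this reversion happens, and selection can miss recombinants that keep both markers, so build the model only from preparations that pass the blot.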